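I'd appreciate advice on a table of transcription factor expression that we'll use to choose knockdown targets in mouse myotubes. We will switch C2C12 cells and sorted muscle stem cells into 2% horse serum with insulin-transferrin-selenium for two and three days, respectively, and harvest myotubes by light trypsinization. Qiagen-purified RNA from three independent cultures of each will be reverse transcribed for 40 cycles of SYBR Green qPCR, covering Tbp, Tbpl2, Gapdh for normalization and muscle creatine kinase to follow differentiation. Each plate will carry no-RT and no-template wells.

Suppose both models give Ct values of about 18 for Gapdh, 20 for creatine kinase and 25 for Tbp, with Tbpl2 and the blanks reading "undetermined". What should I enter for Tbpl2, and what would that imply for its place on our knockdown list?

Your Gapdh and Tbp values show that the cDNA amplifies well, and creatine kinase confirms differentiation. Tbpl2 shares that cDNA but has its own primers, so their performance doesn't cancel in the comparison.

Could poor amplification hide real expression? A transcript as abundant as Tbp would need efficiency to fall to roughly 55% to stay undetected through 40 cycles. With ordinary primers, the 15-cycle gap instead puts Tbpl2 at least roughly a thousandfold below Tbp, allowing for detection limits. Complete primer failure would look identical to your result, and the blanks cannot reveal it, but that is uncommon for sequence-checked primers against shared exons. Mouse Tbpl2 is also essentially an oocyte factor, so absence from both muscle models is much the likelier explanation. Any undifferentiated cells carried over would only dilute a myotube signal modestly.

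Enter "not detected in 40 cycles" for both models, without assigning a Ct of 40 or calculating a fold change. Take Tbpl2 off the working knockdown list, since there is no measurable transcript to deplete, while Tbp remains a candidate. If the primers are new, a well of mouse ovary cDNA will validate the negative, but I would expect the decision to stand.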